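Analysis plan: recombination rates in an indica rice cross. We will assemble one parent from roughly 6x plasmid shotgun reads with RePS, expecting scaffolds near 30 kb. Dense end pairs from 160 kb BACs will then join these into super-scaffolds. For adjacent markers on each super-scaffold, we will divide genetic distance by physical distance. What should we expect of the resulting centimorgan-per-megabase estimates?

Going straight to BAC pairs is customary, but here it can nearly double the assembly's span, so rates could average little more than half their true values. Dense ends do not prevent this. Each pair reaches about five scaffolds ahead, and the skipped neighbors probably form interleaved chains that count one another as gaps.

We will therefore lengthen the scaffolds first by aligning them to a japonica draft, which can be fragmented. Scaffolds placed consecutively by unique anchors will be joined wherever at least two pieces of evidence agree. We will take order, orientation and approximate gaps, but no bases. BAC linking and map anchoring will follow, and should give megabase super-scaffolds that largely agree with the map.

Borrowed gaps describe japonica, so we will exclude them from genome size estimates and flag intervals that depend on them. Borrowed order can also conceal rearrangements. We will calculate rates only after checking marker order and comparing total span, gaps included, with an independent genome size.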